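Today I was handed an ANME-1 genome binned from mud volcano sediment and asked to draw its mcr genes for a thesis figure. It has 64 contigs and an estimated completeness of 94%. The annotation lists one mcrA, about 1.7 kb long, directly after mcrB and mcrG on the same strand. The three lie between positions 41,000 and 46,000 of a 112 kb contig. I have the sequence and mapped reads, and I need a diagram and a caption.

I should draw an ordinary mcrBGA operon and report one mcrA recovered in this assembly.

I would distrust an ANME-1 gene table if its only mcrA were about 1.4 kb and lay apart from mcrBG. Such a gene can be an extra, truncated copy between XerC/XerD-type integrases, while the operon copy survives as an uncalled scrap where the mcrBG contig stops. I would then have to search the raw DNA after mcrG and examine the short gene's neighbors before counting anything.

Here, though, a full-length mcrA already occupies the position after mcrG, with tens of kilobases on either side of the cluster. No contig boundary interrupts the operon, and there is no isolated short gene to explain. The usual workflow will do.

1. I will take the start, stop and strand of each of the three genes from the annotation file, along with those of a few neighbors.
2. I will compare the three predicted proteins with ANME-1 references, as I would before labeling any gene in a figure.
3. I will glance at the mapped reads for even coverage and normal pairing across the region.
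4. I will draw the genes as arrows to scale, adding the contig name, coordinates and a scale bar.
5. I will record the assembly and annotation versions so that the figure can be reproduced.

Assuming those routine checks pass, the caption will read, "The assembly contains one annotated, full-length mcrA within a predicted mcrBGA operon." I say "predicted" because gene order does not demonstrate cotranscription, and "the assembly" because any draft genome may lack some sequence. Those are the qualifications I would attach to any bin, and neither is a reason to delay the figure or request more sequencing.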